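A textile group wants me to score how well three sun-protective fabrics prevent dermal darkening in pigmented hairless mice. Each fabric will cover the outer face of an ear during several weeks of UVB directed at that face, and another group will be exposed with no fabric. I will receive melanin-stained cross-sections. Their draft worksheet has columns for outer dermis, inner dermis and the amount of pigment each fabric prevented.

The customary score would be outer minus inner, but it assumes that the inner dermis is unaffected. In C57BL/6J ears, repeated one-sided UVB can push that face below normal while the combined amount changes little. If the loss matches the gain, subtraction doubles the induced pigment, and a fabric that blocked everything would be credited with preventing twice the real amount.

I cannot assume hairless mice do likewise, since the evidence covers one strain in one laboratory. To find out, I will request a sham group with identical handling. The opposite ear is only a secondary control because systemic effects could reach it.

All groups will be stained and thresholded together. I will obtain each mouse's mean dermal melanin area per millimeter of ear length, then divide each group's outer, inner and summed means by the corresponding sham means, with confidence intervals. An inner ratio clearly below one would confirm the problem.

Local protection will be the uncovered group's outer value minus the fabric group's outer value. I will speak of preventing net accumulation only if the uncovered sum exceeds the sham sum.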